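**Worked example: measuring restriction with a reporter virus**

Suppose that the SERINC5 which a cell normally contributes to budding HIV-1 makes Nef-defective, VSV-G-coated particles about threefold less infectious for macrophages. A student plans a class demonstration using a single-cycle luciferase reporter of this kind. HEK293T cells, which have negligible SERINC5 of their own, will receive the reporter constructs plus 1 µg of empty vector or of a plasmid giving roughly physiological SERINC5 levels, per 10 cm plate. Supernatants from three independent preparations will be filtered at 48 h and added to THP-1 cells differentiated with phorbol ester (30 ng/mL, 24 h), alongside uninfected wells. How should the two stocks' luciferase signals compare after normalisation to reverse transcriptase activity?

The comparison depends on whether the transfected producers put about as much SERINC5 into particles as a naturally expressing cell would. Strong overexpression could overload the particles or disturb their assembly, exaggerating the restriction. Here, though, the plasmid gives roughly physiological levels, the background in HEK293T cells is negligible, and the reporter has no Nef to remove the protein. Expression will vary among transfected cells, but a substantially different result would require most virus to come from cells with abnormal levels, and nothing you describe points to that.

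SERINC5 transfection might also change particle yield. The empty vector matches the DNA load, and normalising to reverse transcriptase activity corrects modest yield differences, provided the inoculum is in the assay's linear range. VSV-G does make particles relatively resistant to SERINC5 in many cell lines, but your starting figure already applies to VSV-G particles infecting macrophages, for which differentiated THP-1 cells are a reasonable model.

After subtracting the uninfected-well background and normalising, you should expect the SERINC5 stock to give about one third of the empty-vector signal, a reduction of roughly 65 to 70%. The three preparations will scatter around that value, and the demonstration should work as planned.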